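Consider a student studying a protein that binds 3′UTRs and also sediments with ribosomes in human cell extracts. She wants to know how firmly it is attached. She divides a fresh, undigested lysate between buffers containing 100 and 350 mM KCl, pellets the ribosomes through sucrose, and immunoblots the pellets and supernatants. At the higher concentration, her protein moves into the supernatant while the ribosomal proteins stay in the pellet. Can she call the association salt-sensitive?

You may remember a reason to hesitate when salt and 3′UTRs appear together. In ribosome profiling with mild micrococcal nuclease digestion, raising the salt from 100 to 350 mM can increase the share of 3′UTR footprints. Those fragments tolerate salt but are readily digested, and salt may slow the enzyme. Results are mixed across laboratories, so if you do that experiment, check it with a nuclease titration in each buffer.

Now look at what our student put in her tubes. Her lysate was undigested, and she is following a protein on a blot. There is no footprinting reaction for the salt to alter. Here it really is acting as a wash, and the ordinary interpretation holds.

She should load equivalent proportions of each fraction, divide the pellet signal by the sum of pellet and supernatant signals, and confirm in replicates that ribosome recovery is similar. Then she can report that the association is salt-sensitive. Whether the protein touches the ribosome directly or rides on the mRNA is a separate question.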